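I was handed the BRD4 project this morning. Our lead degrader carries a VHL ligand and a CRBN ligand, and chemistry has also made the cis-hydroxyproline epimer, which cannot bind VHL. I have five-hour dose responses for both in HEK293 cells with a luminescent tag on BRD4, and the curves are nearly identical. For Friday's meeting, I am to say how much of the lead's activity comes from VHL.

It is tempting to say almost none, but that assumes the two compounds reach the same concentration inside cells. One inverted stereocenter can raise accumulation, and extra epimer working through CRBN could replace a large VHL contribution. For now, my answer is "unresolved."

What I need most is the lead itself, titrated in matched wild-type and VHL-knockout cells. I will collect time courses, fit the fraction remaining to F(t) = 1 − Dmax × (1 − exp(−λt)), and find where λ plateaus with dose, omitting hook-effect doses. A lower plateau or weaker potency in the knockout means VHL contributes. If neither moves, it adds nothing detectable here. A second clone will guard against clonal quirks.

I also need CRBN tracer displacement by NanoBRET, in live and lysed cells, at times on either side of five hours. For each compound, R = IC50(live)/IC50(lysed). Matching lysed values and a smaller R for the epimer would suggest that more of it is available inside. Evidence for this effect is thin, so I won't presume its direction for our pair.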